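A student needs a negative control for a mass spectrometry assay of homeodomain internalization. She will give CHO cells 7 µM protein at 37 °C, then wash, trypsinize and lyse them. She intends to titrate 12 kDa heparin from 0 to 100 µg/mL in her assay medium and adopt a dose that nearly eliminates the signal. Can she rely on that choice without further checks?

**Will this give her a valid competition control?**

Yes. The titration itself demonstrates inhibition under her conditions. If nothing inhibits, she must go higher.

**Why not simply calculate one dose?**

Ratios don't reliably predict direction. In CHO cells at 37 °C, sparse long-chain heparin multiplies one cationic protein's measured uptake by up to five, while plentiful heparin blocks it. Even sparse heparin inhibits another cationic peptide.

**Does blocking prove that entry requires heparan sulfate?**

No. That takes heparinase-treated or glycosaminoglycan-deficient cells, compared with normal cells without heparin. For her negative control, she should adopt the blocking dose.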